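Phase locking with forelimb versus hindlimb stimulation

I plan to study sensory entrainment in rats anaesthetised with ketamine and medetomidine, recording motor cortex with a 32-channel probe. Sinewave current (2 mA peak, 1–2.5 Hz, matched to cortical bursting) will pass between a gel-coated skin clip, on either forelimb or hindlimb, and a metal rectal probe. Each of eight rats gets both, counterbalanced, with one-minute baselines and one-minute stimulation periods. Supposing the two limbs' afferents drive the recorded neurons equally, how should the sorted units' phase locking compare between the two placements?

My first question is whether moving the clip changes anything besides which nerves are stimulated. The forelimb is nearer the head, so current might reach the cortex and entrain neurons directly. That would take a field of very roughly 1 V/m in the brain. But the current runs from limb to rectum, and the head is a dead end beyond that path. Its overall potential can swing while the gradient within it, which is what polarises neurons, stays tiny. With an isolated stimulator, so that the recording ground offers no return route, I expect the field to be well below that level for either placement.

That potential swing could still produce a larger recording artefact with the forelimb clip. To fake phase locking, it would have to alter spike detection across the cycle. A 1–2.5 Hz sinewave lies far below the spike band, so filtering should remove it unless the amplifier saturates, which would be obvious in the raw traces.

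I also notice that only the forelimb current crosses the chest. Spreading 2 mA over roughly 10 cm² of thorax gives a field of the order of 5–10 V/m. That is probably well short of what is needed to pace the heart, particularly with such a slow waveform, so I don't expect a circulatory rhythm to separate the conditions.

Given equal afferent drive, I expect similar phase locking with forelimb and hindlimb stimulation, with both rising above baseline to the extent that the input entrains the bursts. Baseline values may already be appreciable, because the stimulus frequency is matched to the spontaneous rhythm, but that applies to both placements. The preferred phase could lag slightly with the longer hindlimb pathway, without changing the strength of locking.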